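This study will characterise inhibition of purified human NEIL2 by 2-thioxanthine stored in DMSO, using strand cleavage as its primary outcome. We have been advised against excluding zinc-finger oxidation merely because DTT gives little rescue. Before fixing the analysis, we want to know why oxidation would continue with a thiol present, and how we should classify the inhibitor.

These preparations inhibit NEIL2 and eject its zinc. In bacterial Fpg, a stock-derived disulfide oxidises the finger, and equimolar thiols protect only weakly at 10 mM compound. We will assume the same for NEIL2. Why thiols protect so poorly is unsettled.

We will fit zinc release, measured with PAR, to A(1 − exp(−kt)) at 10 mM compound with and without equimolar DTT. We will compare activity at 0.2 mM compound with and without 1 mM TCEP added first, each against its compound-free control, and analyse the stock by LC-MS. Given the expected zinc loss, TCEP protection and disulfide, we will classify inhibition as disulfide-dependent, however weak the DTT rescue.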